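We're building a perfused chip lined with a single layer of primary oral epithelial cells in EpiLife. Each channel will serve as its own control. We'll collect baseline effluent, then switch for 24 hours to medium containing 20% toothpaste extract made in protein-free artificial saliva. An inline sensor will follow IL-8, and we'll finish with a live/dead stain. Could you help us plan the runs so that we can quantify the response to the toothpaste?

Your switch introduces toothpaste and saliva at once, so a channel's baseline can't separate them. In conventional monolayers of these cells in EpiLife, a day in 5–20% protein-free saliva boosts IL-8 according to dose, by up to about 15-fold, although the cells stay viable. The size of any response under flow is unsettled, so begin by measuring it.

Switch separate channels to 5, 10, 15 and 20% saliva without toothpaste, and another set to fresh medium. Keep flow and timing identical, and record both the sensor signal and the stain. Also deliver a known IL-8 inducer in medium and in saliva, and trust a flat trace only if both respond.

If the blank climbs, move to 3D EpiOral inserts where feasible, as they show no consistent saliva-driven IL-8 rise, and run blanks there too. If the chip is essential, less saliva or extraction in medium is the first thing to try, followed by another blank run.

Fix the model, recipe and percentage from those measurements. Then quantify toothpaste effects against parallel cultures receiving the same amount of saliva.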